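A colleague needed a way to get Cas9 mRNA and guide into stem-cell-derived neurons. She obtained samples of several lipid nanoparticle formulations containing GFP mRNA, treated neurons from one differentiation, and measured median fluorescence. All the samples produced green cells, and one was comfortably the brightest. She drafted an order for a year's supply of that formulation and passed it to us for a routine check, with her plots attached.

Hold the order until the formulations have been compared for editing with Cas9 mRNA and guide inside them. Her plots establish delivery of one short transcript. Editing depends on a far longer transcript and a small guide both functioning in the same cell. Even in identical neurons, a formulation several times brighter can edit only about half as well as a rival. Packaging, protection or release might be responsible, but the cause is unsettled.

She should proceed as follows.

1. Keep the dimmer candidates, using the GFP data only to confirm delivery and flag toxicity. Buy small amounts of varied compositions, such as MC3 with and without a cationic cholesterol derivative.
2. Load each with Cas9 mRNA and the same chemically modified guide at 1:1 by mass. Begin with 125 ng total RNA per 20,000 cells in 100 µL, plus a lower dose to uncover differences that saturation hides. Treat at least three wells per condition.
3. Sequence the target at about two weeks. Indels can keep accumulating that long in neurons, so an early harvest may understate editing.
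4. For each pair, divide one mean indel fraction by the other at matched dose and time, and examine viability alongside that ratio.
5. Confirm the leader with newly prepared particles and another differentiation, then order. If its advantage falls within batch variation, decide on toxicity and cost.
6. Test again whenever the cargo changes. If she adds siRNA, she needs both a nontargeting siRNA control and particles holding only Cas9 mRNA and guide at equal total RNA. An addition can beat the first and still lose to the second.

Evidence on such reversals is too limited to say how often they happen, and dimness is no virtue in itself. Her favorite may still win, but the plots cannot tell her whether it will or by how much.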